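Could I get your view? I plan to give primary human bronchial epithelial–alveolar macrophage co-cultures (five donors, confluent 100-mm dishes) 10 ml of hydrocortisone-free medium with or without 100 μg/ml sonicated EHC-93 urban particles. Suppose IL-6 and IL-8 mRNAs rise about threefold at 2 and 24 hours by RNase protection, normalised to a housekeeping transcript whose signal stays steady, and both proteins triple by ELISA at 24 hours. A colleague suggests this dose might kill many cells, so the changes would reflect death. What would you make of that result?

I'd start by converting the dose to what the cells encounter. Ten millilitres delivers 1 mg over roughly 55 cm², or about 18 μg/cm² if everything settles. That is a substantial load, and some injury, particularly to macrophages that ingest a lot, is possible. But I wouldn't expect that amount of urban dust to destroy a confluent epithelial culture.

Could death nevertheless imitate this result? Ruptured cells release what they already contain, but IL-6 and IL-8 are largely made on demand and secreted, so there should be little stored protein to triple a day's accumulation. Leakage also wouldn't raise their mRNAs. For selective cell loss to enrich those transcripts threefold, roughly two-thirds of the housekeeping RNA would have to disappear while the cytokine-producing cells were spared. Equal RNA loading could conceal some loss, so the steady housekeeping signal isn't a viability assay, but such drastic, selective killing within two hours is implausible. It also wouldn't explain having more protein in the same volume of medium.

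A subtler possibility is that a few dying cells release IL-1α or other alarm signals that stimulate their neighbours. I can't exclude a contribution, especially by 24 hours, but the induction is already at full size at two hours, which fits direct particle sensing and macrophage signalling well. Even that indirect route would be a response by living cells. Inspecting the monolayers and doing a dye-exclusion count at harvest would show how much injury accompanies it.

I would therefore read the result as a real inflammatory response: EHC-93 raises IL-6 and IL-8 expression early, the rise is also present at 24 hours, and about three times as much protein is secreted. Widespread death is an unlikely explanation, and I'd keep the planned dose. The conclusion applies to the co-culture as a whole, since these measurements don't identify the producing cell type.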